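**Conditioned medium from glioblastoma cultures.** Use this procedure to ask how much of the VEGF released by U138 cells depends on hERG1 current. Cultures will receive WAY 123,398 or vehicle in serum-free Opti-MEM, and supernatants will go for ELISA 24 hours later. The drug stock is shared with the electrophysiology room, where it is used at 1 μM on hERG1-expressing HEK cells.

A secretion reading tests a current's role only if that current was blocked while the product accumulated. In saline, 1 μM WAY removes about 90% of hERG1 current, but after 15 minutes in Opti-MEM at 37°C it removes far less. Protein binding, adsorption to the vessel and an effect of medium on the channel are all possible, but the cause is unknown.

1. **Prepare 1 μM and 40 μM in three ways.** Make each fresh in saline, in medium held at 37°C for 15 minutes, and in medium left on cells for 24 hours. The last matters most, because it shows whether block lasts through the assay.
2. **Apply each to voltage-clamped hERG1 cells.** Step to 0 mV for 10 seconds and read the tail at −120 mV. Record in drug-free medium too, to separate the medium's effect from the drug's.
3. **Compare block across preparations.** Calculate 100 × (1 − tail with drug ÷ tail in the matching drug-free solution). Expect 40 μM to remain strongly blocking after a day. It is not a known minimum, and fortyfold is not a conversion for other drugs.
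4. **Measure VEGF over a series reaching verified block.** This shows whether secretion follows block. Expect no clear change at 1 μM, a decrease at 5 μM, and roughly half the normal output at 40 μM. The recording dose alone would therefore miss the effect.
5. **Check selectivity.** High concentrations of hERG blockers also inhibit EAG channels. Treat a line that has those relatives but lacks hERG1, including at 40 μM, and try a second blocker on U138.
6. **Count cells and assay another secreted product.** Cell loss or general suppression would also lower VEGF.
7. **Report block alongside secretion.** Accept a negative result only where strong block was confirmed under assay conditions, and enter any other as inconclusive.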